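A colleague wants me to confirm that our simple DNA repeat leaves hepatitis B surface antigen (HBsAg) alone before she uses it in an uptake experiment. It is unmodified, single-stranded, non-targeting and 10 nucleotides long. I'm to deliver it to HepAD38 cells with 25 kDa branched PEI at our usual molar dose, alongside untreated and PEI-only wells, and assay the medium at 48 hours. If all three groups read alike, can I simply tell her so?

The strand is only 10 nucleotides long, and that decides how I read this. PEI with short DNA in HepAD38 cells makes me pause, because at 30–40 nucleotides an unmodified, non-targeting strand complexed with branched PEI reduces the HBsAg reading by about half. PEI alone, DNA alone and PEI with a plasmid give no hint of it. If I were measuring sequence-specific knockdown with a single strand of that size, I'd use X-tremeGENE 9 or One-step DNA Transfecter and keep a non-targeting control.

With a simple repeat, however, suppression depends on dose at 20 nucleotides and is absent at 10. We're also using the usual molar dose, with no extra DNA to compensate for the shorter strand. An unchanged reading is what I should expect, and it gives me no reason to suspect a failed transfection or a faulty kit. The ordinary design will do.

First, I'll seed replicate wells at equal density for the untreated, PEI-only and PEI-plus-repeat groups.

Second, I'll prepare complexes at the dose and ratio she intends to use, putting the same amount of polymer into the PEI-only wells.

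Third, I'll keep medium volumes and changes identical across the groups and harvest them all at 48 hours.

Fourth, I'll run the samples on one ELISA plate, diluted to fall within the standard curve.

Fifth, I'll express the complex wells relative to both controls and show the spread among replicates. Since the repeat targets nothing, its comparison with PEI alone already tests directly whether this complex affects the reading.

I'll put the length and dose in my note to her, because the pattern for one repeat doesn't define a safe length for every oligonucleotide. If the groups agree, I'll tell her that this 10-mer leaves HBsAg unchanged under her conditions, and we'll carry on with PEI.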